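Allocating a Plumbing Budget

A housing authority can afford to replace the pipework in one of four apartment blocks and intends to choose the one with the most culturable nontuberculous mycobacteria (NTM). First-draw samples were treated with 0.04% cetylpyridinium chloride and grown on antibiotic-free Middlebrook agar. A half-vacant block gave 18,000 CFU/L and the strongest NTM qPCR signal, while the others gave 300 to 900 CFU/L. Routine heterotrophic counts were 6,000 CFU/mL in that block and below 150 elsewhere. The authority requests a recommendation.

The leading candidate also carries at least forty times the bacterial background of its neighbors. At such loads, organisms that survive decontamination can supply over 90% of colonies, whereas plates from cleaner water usually grow mostly NTM. The spending decision could therefore rest on the wrong bacteria. The qPCR result offers no assurance, since vacancy can encourage NTM and competitors alike.

Defer the recommendation until the colonies have been identified. Select at least a tenth from every sample at random, and use MALDI-TOF with bead beating, a mycobacterial library and a positive control. Resolve unknowns by acid-fast staining or sequencing. For each sample, calculate:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

If the 900 CFU/L block's colonies are all NTM, the half-vacant block leads only if its own share exceeds 5%. Pick generously, because even zero in 60 leaves about that share possible.

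A sharp fall would not clear the block, as competitors can conceal NTM. Report that culture as compromised, include the qPCR, and resample before and after flushing, adding a recovery-checked antibiotic medium, before committing funds.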